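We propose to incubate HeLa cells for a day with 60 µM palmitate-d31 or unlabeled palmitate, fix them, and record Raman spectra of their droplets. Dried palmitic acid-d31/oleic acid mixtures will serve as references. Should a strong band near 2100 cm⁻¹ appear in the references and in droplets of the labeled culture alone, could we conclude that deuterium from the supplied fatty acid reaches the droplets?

These references share the specimen's label but may not share its molecular arrangement. That matters whenever a conclusion rests on a spectral shape that packing can change. Indeed, such fatty acid mixtures fail to reproduce the ordered band of palmitate-loaded droplets, probably through incomplete mixing, and grading chain order calls for the phospholipids DPPC-d62 and DOPC.

Your claim, however, rests on whether the band exists. Packing changes its width and moves it slightly, but cannot create C–D bonds or carry their signal out of this otherwise quiet region. The shapes may well disagree without affecting the answer, and the unlabeled culture excludes a native signal. The conclusion would be sound, and I recommend proceeding with the references proposed.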